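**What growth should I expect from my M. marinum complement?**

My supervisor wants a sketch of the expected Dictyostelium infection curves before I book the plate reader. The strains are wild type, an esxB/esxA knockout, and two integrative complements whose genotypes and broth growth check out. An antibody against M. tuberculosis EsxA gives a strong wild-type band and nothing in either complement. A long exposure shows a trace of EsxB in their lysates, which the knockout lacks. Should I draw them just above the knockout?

Drawing them beside the knockout could underestimate their growth by nearly the whole gap between knockout and wild type. Sketch them near wild type, label that as provisional, and keep both clones.

Very little EsxA seems to be enough for intracellular growth. An antibody raised against the M. tuberculosis protein may miss that amount while still giving a strong wild-type band. Your trace of EsxB is also indirect support for some EsxA production, since the genes are expressed together.

To test the sketch, infect with all four strains at similar starting loads and track bacterial fluorescence for about 72 hours at 25°C, on at least three independent occasions. Convert readings to fold change from the start. At a time chosen beforehand, compute (complement − knockout)/(wild type − knockout), where one means full rescue. Report both clones and the spread between experiments.

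There is little direct evidence on this, and some bandless clones may fail. If yours do, check the envelope lipid PDIM by thin-layer chromatography before blaming expression.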